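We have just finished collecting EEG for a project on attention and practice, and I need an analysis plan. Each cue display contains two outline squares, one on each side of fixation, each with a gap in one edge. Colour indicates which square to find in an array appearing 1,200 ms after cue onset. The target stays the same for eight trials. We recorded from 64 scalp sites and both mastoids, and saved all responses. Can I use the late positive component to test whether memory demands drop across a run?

The standard approach is to measure the late positive component (LPC) and read a decline as reduced memory load or anticipated effort. Its weakness appears with photographs of objects, where a waning frontocentral negativity can occupy the same window and pass for an increasing LPC. Your cues are gapped outline squares, so that concern does not apply, and you can use the standard approach.

1. Re-reference to the mean of the two mastoids. Cut epochs around cue onset, correct them to the preceding 200 ms, and reject trials containing blinks or eye movements.

2. Average each participant's trials by position in the run. Combine left and right targets for the LPC, but retain the side labels for step 6.

3. Make the routine plots with all positions combined, showing Fz, Cz, Pz and a 475–700 ms scalp map. Expect a centroparietal positivity, and fix your electrodes before looking at repetition effects.

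4. Calculate mean amplitude at those centroparietal electrodes over 475–700 ms for every participant and position.

5. Enter the amplitudes into a repeated-measures ANOVA with Greenhouse–Geisser correction. Noisy later positions can be binned, but leave positions one and two separate so that an early change stays visible. Subtract the first position from the mean of the rest. A negative difference indicates a smaller LPC.

6. Compute contralateral delay activity, an index of visual working memory, as contralateral minus ipsilateral voltage at PO7/8 and P7/8 over 300–1000 ms. This interval leaves out the N2pc at 200–300 ms and ends before your array appears. Expect the delay activity to diminish if reliance on working memory falls.

7. Examine response times and accuracy across the same positions.

If the LPC and delay activity both diminish while performance holds or improves, report the pattern as consistent with decreasing memory demands.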